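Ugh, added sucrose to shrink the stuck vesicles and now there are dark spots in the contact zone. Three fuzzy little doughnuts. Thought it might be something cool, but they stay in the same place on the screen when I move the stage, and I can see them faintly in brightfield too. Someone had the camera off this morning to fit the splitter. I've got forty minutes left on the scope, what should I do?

That's almost certainly dust on the camera window or splitter from this morning, since anything in the sample would move with the stage. Leave the cleaning and keep imaging.

1. Move your vesicles to a clear part of the field and record now, while they're responding to the sucrose. Real pockets will travel with the vesicle.
2. Save five minutes at the end for flat fields. Take about 20 frames per channel at different positions on bare fluorescent bilayer or dye solution, plus dark frames. Keep the camera and splitter untouched.
3. Later, subtract the dark level from both data and median flat, then divide by the normalised flat. If the spots persist, mask them.

Send the facility manager a brightfield snapshot so they can find and clean the dust.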